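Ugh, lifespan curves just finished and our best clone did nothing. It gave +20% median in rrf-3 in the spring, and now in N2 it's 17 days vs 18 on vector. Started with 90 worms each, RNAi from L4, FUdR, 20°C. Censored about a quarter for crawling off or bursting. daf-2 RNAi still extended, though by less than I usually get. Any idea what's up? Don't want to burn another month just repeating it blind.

My best bet is weaker knockdown, since you moved out of an RNAi-sensitive strain and your daf-2 control also underperformed. I'd read 17 versus 18 days as no detectable effect. The possibilities, in order, are these:

1. N2 needs stronger RNAi than your plates delivered. Use fresh plates with 1 mM IPTG and carbenicillin, and a freshly streaked, sequenced clone. If the spring run started from hatching, match that too.
2. The effect depends on rrf-3 or on conditions such as FUdR dose. Compare protocols, and use a mutant to test it independently.
3. The spring result was an overestimate, as the best hit in a screen often is. With about 68 deaths per group, you could miss a modest extension.

Before another lifespan, spend a week sequencing the clone and running qPCR in both strains on fresh plates, with primers outside the RNAi fragment. Poor knockdown only in N2 points to strain sensitivity, while good knockdown in both points to the other two explanations.

Then run both strains side by side with vector, clone and daf-2, using 120 to 150 worms each, scored blind. If rrf-3 is also flat despite good knockdown, drop the clone.

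Check whether censoring was lopsided, too, as clone-specific bursting could bias the curve. A central lawn and a palmitic acid ring reduce escapes.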